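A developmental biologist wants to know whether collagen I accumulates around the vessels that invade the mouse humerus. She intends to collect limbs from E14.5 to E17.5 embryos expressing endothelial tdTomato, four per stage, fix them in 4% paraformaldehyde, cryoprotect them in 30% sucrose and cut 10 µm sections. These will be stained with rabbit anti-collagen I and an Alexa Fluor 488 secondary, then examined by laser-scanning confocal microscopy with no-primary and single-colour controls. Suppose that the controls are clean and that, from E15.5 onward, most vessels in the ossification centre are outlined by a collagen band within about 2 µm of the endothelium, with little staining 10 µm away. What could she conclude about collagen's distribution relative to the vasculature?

Cryosection immunofluorescence is essentially a soft-tissue method, relying on sections that cut intact and on epitopes that are similarly accessible throughout. Bone can violate both assumptions, because mineral tears sections and encases collagen. Without decalcification, fresh collagen beside vessels might stain while mineralised collagen farther away stays dark.

To create the whole pattern, however, mineral would have to conceal comparably abundant collagen I around most vessels from E15.5 onward. At that stage the ossification centre is only just forming. It is lightly mineralised, cuts readily without decalcification and consists largely of cells and remnants of cartilage, whose main collagens are II and X. Sections of 10 µm also expose its interior directly to antibody. Masking could understate collagen in the bone collar and later trabeculae, but is unlikely to manufacture the vascular outlines.

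Optical confusion with the endothelium is another possibility. The clean controls exclude appreciable tdTomato bleed-through and autofluorescence, and confocal resolution easily separates 2 µm from 10 µm.

She can conclude that, from E15.5 to E17.5, immunodetectable collagen I is concentrated in a close sleeve around most vessels in the ossification centre, relative to the tissue about 10 µm away. This supports perivascular accumulation, while leaving open which cells deposit the collagen.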